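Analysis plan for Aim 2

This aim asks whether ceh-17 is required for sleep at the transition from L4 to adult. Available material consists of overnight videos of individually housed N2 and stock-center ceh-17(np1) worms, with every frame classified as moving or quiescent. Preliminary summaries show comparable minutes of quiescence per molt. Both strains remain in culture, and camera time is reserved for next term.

Differences between strains combine the effects of every variant they carry. In this stock, fln-2(ot611) or another background variant masks reduced quiescence, so comparable totals cannot establish dispensability.

We will therefore sequence the ot611 site in mutants, controls and mating males, outcross to confirmed wild type, and select np1 homozygotes lacking ot611. The primary comparison will be outcrossed mutant against N2, with the original stock recorded concurrently.

A mixed model, grouped by animal, will predict sleep bout duration from preceding motion duration, genotype and their interaction. We expect weakened sleep lengthening in both mutant lines.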